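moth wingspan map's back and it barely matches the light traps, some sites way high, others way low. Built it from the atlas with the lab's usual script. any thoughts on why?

Most likely the atlas map pools species across a large square, while traps reflect the moths flying locally. I'd check in this order:

1. See how the script weights species. If it uses rough regional abundances, try equal weights, since crude ones can let the wrong species dominate. Also recalculate trap means counting each species once. If agreement improves, label an equal-weight map as a species average. Abundances may or may not help for moths, so add them only if they improve the fit at held-out traps.
2. Rebuild using only light-attracted species flying on your trapping dates, treating micromoths consistently.
3. See whether the worst sites have small catches or unusual habitats. If so, pool nights and nearby traps with similar lamps.
4. Calculate two bad sites by hand to catch script problems with names, coordinates or forewing length versus wingspan.

If none of that helps, keep the map for regional patterns and model local wingspan from the traps and habitat.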